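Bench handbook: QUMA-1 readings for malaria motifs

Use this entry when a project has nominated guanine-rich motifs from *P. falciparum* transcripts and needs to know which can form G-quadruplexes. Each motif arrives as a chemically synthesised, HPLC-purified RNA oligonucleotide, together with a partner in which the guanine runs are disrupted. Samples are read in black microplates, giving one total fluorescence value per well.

Read the blank-subtracted value as signal from the RNA. That interpretation is unsafe in fixed parasites, where much QUMA-1 staining appears nuclear and DNase-sensitive and digests are needed to identify the RNA contribution. These wells contain synthetic RNA with no parasite DNA, so the ordinary assay applies without nuclease treatment.

1. Dilute each motif and its partner to the same molar concentration using RNase-free reagents. Unequal loading would change brightness regardless of structure.

2. Prepare each RNA in two buffers, one containing 150 mM potassium chloride and the other 150 mM lithium chloride. Potassium supports quadruplex folding, while lithium provides the same ionic strength with little stabilisation.

3. Heat the samples briefly and cool them slowly together. This gives every RNA the same opportunity to fold.

4. Dispense replicate wells, add the same concentration of QUMA-1 to each, and include dye-only blanks in both buffers. The blanks account for light from free dye and the plate.

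5. Equilibrate in the dark and read at a single gain below saturation. Changing the settings would make wells incomparable.

6. Subtract the matching blank, then compare potassium with lithium and intact with disrupted RNA. A potassium-dependent increase that weakens on disruption supports quadruplex formation by that motif. Similar readings across all four conditions provide no such support.

7. Repeat with freshly folded samples and report the outcome as capacity to fold. A short RNA in buffer lacks the flanking sequence and proteins it would encounter in a living parasite.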